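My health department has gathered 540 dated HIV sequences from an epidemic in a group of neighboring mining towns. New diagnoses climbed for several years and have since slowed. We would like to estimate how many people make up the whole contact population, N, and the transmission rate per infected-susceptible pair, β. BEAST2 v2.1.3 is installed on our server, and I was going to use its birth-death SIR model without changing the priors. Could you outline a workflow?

Use that run for removal and sampling rates, and estimate N and β again by approximate Bayesian computation (ABC) with a tree-shape kernel. Those BEAST2 defaults often yield about five times the real N and a tenth of the real β, and agreement between chains will not expose it. The parameters compensate for each other because initial growth follows βN, though this doesn't explain the error's direction. ABC tends to be far closer for this pair and weaker for the other rates.

Prepare your target by building a bifurcating maximum-likelihood phylogeny, rooted and scaled to time with your collection dates. At every proposed parameter set, generate around ten trees and drop tips at random until 540 remain. Ladderize each tree, including the target, and rescale it to a mean branch length of one.

To compare two trees, score every cross-tree pair of internal nodes:

Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright).

The constants are starting values, d² totals the squared gaps between corresponding child branch lengths, and Δleft and Δright score the children. Tips and mismatched child arrangements get zero. Add the scores to obtain K. Don't substitute imbalance statistics, which carry much less information. Normalize as K(A,B)/√[K(A,A)K(B,B)], and call the mean over your simulated trees k.

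Run roughly 10,000 iterations, moving with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at iteration t. Nonuniform priors or asymmetric proposals require their ratios too. Decrease τ if k is nearly flat. Allow ample computing time, since doubling the tips quadruples kernel cost.

Afterward, overlay both methods' N and β samples. Suspect the bias if βN agrees while BEAST2 favors larger N and smaller β.

Evidence for this is sparse and not every lab sees it, so avoid fixed corrections and run both workflows on simulated alignments resembling yours. Also consider whether the towns mix homogeneously, sampling was constant, sampled people stopped transmitting, and branchings approximate transmission dates.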